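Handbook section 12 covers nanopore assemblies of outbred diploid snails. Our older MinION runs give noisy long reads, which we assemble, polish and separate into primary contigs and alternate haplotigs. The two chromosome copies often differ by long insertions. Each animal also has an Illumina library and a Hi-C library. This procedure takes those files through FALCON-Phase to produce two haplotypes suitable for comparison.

1. Run Merqury with the Illumina reads. Missing k-mers at half the homozygous depth reveal heterozygous sequence already absent.
2. Run purge_dups with cutoffs from your depth histogram, purge the haplotigs again, and rename them after their primaries. Record length and completeness as your reference.
3. **Edit the placement script so that every placed haplotig starts at zero and ends at its full length.** Let the alignment determine its location on the primary. The default discards unaligned ends, potentially tens of megabases, whichever sequencer produced the reads.
4. Place and mince, then compare minced length with input, counting unplaced haplotigs separately. The edit is unnecessary if your unmodified version loses little.
5. Map Hi-C reads, phase, and repeat Merqury on both phases together. The missing heterozygous peak should barely grow. Check each phase for duplicated k-mers and BUSCO genes.
6. Scaffold with pseudohaplotypes, but compare unzip-style haplotigs against the phased primaries, because pseudohaplotypes fill gaps with primary sequence.
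7. Confirm gene absences with depth and breakpoint-spanning reads. Evidence for this edit is limited, and retained ends may still be misplaced or misphased.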